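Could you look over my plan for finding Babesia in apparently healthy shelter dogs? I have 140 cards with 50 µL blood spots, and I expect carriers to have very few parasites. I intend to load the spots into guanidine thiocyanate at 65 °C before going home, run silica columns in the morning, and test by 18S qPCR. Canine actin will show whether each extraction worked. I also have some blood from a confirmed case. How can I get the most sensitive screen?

Start with a one-hour lysis, and make Babesia recovery the test of anything longer. With scarce Plasmodium falciparum in dried blood, a night in hot guanidine thiocyanate can cut detectable parasite DNA thirtyfold or more while the host signal improves. The cause is unknown, and the effect is not established for Babesia. If it does apply, though, canine actin would approve the very extractions that missed your carriers.

1. Dilute your confirmed case into uninfected dog blood until it gives a weak but dependable signal, around Ct 30. Dry 50 µL spots and store them like your samples.
2. In a fume hood, make 3 M guanidine thiocyanate with 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. This is a malaria recipe, so treat it as a starting point.
3. Shake at least three of your weak spots at 65 °C for one hour. If you still want the overnight schedule, give it three more from the same preparation.
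4. Bind each lysate to silica as soon as its incubation ends, then wash and elute in equal volumes.
5. Run Babesia and actin reactions in duplicate. With efficient amplification, overnight recovery relative to the short lysis is about 2^(one-hour Ct − overnight Ct), using the Babesia values. Three cycles later would mean about an eighth as much. No signal means the loss has passed what you can measure.
6. Keep the short incubation unless Babesia itself does at least as well overnight. An earlier actin Ct does not count in its favour.

During the screen, extract one weak positive and one blank with every batch. If that positive fails, repeat the batch before clearing any dog. When you run out of day, leave the cards dry until morning.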